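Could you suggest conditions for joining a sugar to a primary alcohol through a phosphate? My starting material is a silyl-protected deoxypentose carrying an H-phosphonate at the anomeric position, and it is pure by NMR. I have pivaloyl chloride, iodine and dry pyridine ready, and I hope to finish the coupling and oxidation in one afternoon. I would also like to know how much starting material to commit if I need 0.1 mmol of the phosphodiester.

Put the pyridine away and use 2,6-lutidine for both reactions. Activation makes the anomeric phosphorus group of such a reactive sugar easy to displace, and pyridine, present in vast excess, can turn much of it into an N-glycosyl pyridinium salt. Lutidine is too crowded around nitrogen to attack carbon easily. Coupling will take about a day, and you should expect roughly 40% yield, so commit about 0.3 mmol.

1. Evaporate toluene from the salt and leave it under vacuum overnight.
2. Take it up in dry lutidine, using 1–2.4 mL per 0.1 mmol, and stir with 4–5 equivalents of alcohol for ten minutes.
3. Drip in 2.5–4.5 equivalents of pivaloyl chloride at room temperature, choosing the top of that range for a simple alkanol.
4. Check aliquots by ³¹P NMR over about 22 hours. Move on as soon as coupling finishes, because cyclic disiloxane groups open on prolonged reaction.
5. Cool to 0 °C and stir for an hour with 1.5 equivalents of iodine in 50:1 lutidine/water, using 1 mL per 0.1 mmol. Make this yourself, as a pyridine-based stock would bring the nucleophile back.
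6. Quench with thiosulfate in triethylammonium bicarbonate buffer and extract into chloroform.
7. Purify on silica with 0–10% methanol in chloroform plus 1% triethylamine, repeating if necessary. A final buffer wash gives the stable triethylammonium salt.

In CDCl₃, look for phosphorus near −2 ppm and a 6–7.5 Hz coupling between it and the anomeric proton. Peaks near −5 and −9 ppm belong to the pivaloyl phosphonate and pivaloyl phosphate, respectively.

The evidence for these conditions is narrow, and their benefit for your particular sugar is plausible but untested. Take a small portion through first and check those signals.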